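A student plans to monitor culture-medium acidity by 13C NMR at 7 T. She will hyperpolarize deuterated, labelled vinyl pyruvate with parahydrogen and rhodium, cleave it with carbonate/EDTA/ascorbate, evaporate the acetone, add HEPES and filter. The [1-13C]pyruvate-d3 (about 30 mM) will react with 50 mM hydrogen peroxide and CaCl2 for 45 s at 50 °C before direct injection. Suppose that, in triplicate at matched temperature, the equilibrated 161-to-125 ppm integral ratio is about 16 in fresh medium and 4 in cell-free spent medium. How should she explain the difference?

Peroxide releases pyruvate's labelled carbon as CO2 (125 ppm), which equilibrates with bicarbonate (161 ppm). Incomplete reaction would leave pyruvate near 171 ppm and its hydrate or peroxide adduct around 175 to 180 ppm. At 7 T these lie at least 750 Hz from either measured peak, so they would not distort the integrals. A lower yield would shrink both peaks without changing their ratio.

She can therefore use pH = pKa + log(bicarbonate/CO2). With a pKa of about 6.2, ratios of 16 and 4 give pH 7.4 and 6.8. The spent medium is about 0.6 units more acidic, most likely because the cells released lactic acid during culture.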